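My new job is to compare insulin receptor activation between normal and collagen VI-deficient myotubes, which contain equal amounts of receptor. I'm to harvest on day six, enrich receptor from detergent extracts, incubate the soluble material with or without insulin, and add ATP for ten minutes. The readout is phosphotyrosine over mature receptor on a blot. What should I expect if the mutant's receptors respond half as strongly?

This pools receptors from all over the cell, and an unresponsive share can muffle a change in the rest. Plant pathologists meet that when stubborn leaf curling dominates a disease score and obscures a large improvement in yellowing.

For location to distort my ratio, though, a membrane has to keep some receptors from the ligand. In intact myotubes lacking collagen Q, less MuSK faces outward, so phospho/total understates how strongly that portion responds to agrin. Here the detergent comes before the insulin. Former surface and internal receptors will be in one solution, equally exposed.

So I expect the mutant's insulin-induced signal to be about half of normal. I'll subtract the no-insulin value, compare phospho/total within each experiment, and report it as the responsiveness of the extracted receptor.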